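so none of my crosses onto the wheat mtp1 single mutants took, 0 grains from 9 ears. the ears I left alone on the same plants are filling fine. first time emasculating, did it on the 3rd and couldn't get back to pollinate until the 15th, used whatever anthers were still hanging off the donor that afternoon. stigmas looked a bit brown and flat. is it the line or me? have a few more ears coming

It is almost certainly the timing. Twelve days is too long to wait, and brown, flat stigmas were past being receptive. Anthers already hanging out have usually shed, too, and wheat pollen only lasts minutes to about half an hour. The untouched ears filling shows that the plants are fertile.

For the next ears:

1. Emasculate when the ear is mostly out of the boot and the anthers are still green to pale yellow-green. Remove the top and bottom spikelets and the central florets, leaving the two outer florets on about eight to ten spikelets.
2. Clip off the top third of each floret and lift out all three anthers without touching the stigma. Bag and date the ear.
3. Check from day two and pollinate when the florets gape and the stigmas are white and feathery, usually on days three to five. Pick your emasculation day around when you can return.
4. In the morning, choose a donor ear just starting to flower and take plump yellow anthers from inside the florets. Clipping the florets and warming the ear under a lamp for a few minutes brings them out. Tap one on something dark to check that it sheds.
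5. Dust each stigma immediately, or drop in a bursting anther, then rebag. Repeat a day or two later if you can.

You should see grains swelling within a week, and a handful per ear is a respectable start. Leave one emasculated ear bagged and unpollinated to check for selfing if you can spare it.

If it fails again, look for forceps damage, which shows as stigmas browning within a day or two, and try a wild-type cross alongside. Should only the mutant fail, use it as the pollen parent instead. Check now that the donor has tillers that will flower in time, and sow a couple of backup batches of both parents a week apart.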